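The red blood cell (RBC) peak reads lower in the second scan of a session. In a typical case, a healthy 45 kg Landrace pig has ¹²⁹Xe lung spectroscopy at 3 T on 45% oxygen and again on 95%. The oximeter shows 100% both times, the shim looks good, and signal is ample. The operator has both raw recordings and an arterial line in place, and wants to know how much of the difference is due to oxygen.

**The likely cause is a normal porcine response.** More oxygen lowers the RBC shift in pigs, although it raises it in human blood. The decline appears to persist after saturation, amounting to about 2 ppm over 40–100% oxygen, so a steady oximeter does not imply a scanner fault.

1. **Check the size against arterial oxygen pressure (PaO₂).** From about 180 to 390 mmHg, the expected position is 208.8 − 0.01 × (PaO₂ − 180) ppm. A rise from 200 to 370 mmHg would therefore explain about 1.7 ppm. RBC broadening approaching 10 Hz and an RBC-to-membrane ratio up nearly 20% fit the same picture.
2. **Look at the membrane peak.** It should remain around 197 ppm, changing by only about 0.1 ppm. If it moved as far as the RBC peak, investigate the gas reference. Include the peak separation and both shifts in your report.
3. **Inspect the fit.** An RBC value stuck on a boundary suggests human defaults. Restart from your averaged spectrum, fitting Lorentzian gas, Voigt membrane and Lorentzian RBC signals in the time domain.
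4. **Try to reverse the change.** Go back to 45% for about 20 minutes, sample arterial blood, and rescan immediately at the same inflation. Give no gadolinium until you finish. Recovery supports oxygen as the cause, which is worth confirming because the effect is thinly documented and its mechanism is unproven.
5. **Build a local calibration.** Repeat that routine at settings in between and regress shift on PaO₂. Test a − b × ln(PaO₂) as well, particularly if your range reaches hypoxia.
6. **Address leftover scatter cautiously.** Confirm that you are comparing the same lobe. When estimating PaO₂, leave out linewidth and its interaction with shift unless they improve accuracy in animals the model has not seen.

These values cannot be used for injured lungs, people or other animals. Regional oxygen maps based on systemic blood samples still lack validation.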